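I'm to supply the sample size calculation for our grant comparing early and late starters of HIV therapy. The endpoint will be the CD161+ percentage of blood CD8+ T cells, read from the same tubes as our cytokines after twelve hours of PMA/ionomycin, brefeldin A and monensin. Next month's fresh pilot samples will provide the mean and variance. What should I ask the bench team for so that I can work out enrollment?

I should ask for CD161 stained two ways, before fixation and after permeabilization, on both stimulated and unstimulated cells from each pilot donor. Our stimulation pushes the surface CD161+ percentage down. If I simply took the routine numbers, I could power the grant on a mixture of how common these cells are and how much staining they lose in culture.

The later stain gives more positives in samples like ours, but the evidence is too meager to build a budget on unchecked. I'll want viability, fluorescence-minus-one gates and a normally CD161-negative population to expose nonspecific binding.

For each order, I'll calculate unstimulated minus stimulated frequency within donors. If surface staining shows no loss, its mean and variance go into my calculation. If it shows a loss, and the permeabilized stain brings signal back with a smaller difference and clean negatives, I'll use those values and rename the endpoint combined surface and intracellular CD161. If background climbs or the difference is no smaller, I'll define the endpoint as CD161 before stimulation and calculate enrollment from that.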